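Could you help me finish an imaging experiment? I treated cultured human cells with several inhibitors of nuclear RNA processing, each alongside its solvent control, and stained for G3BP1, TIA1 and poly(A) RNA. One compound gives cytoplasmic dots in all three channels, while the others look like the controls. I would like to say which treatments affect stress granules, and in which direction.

Unstressed cells have almost no stress granules, so your comparison cannot reveal a decrease. Yet a decrease is what splicing or transcription inhibitors tend to cause.

1. Run solvent and each inhibitor with and without 0.25 mM arsenite for the final 30 min. Score granule area and the percentage of positive cells at several pretreatment times. Fewer or smaller granules than with solvent plus arsenite indicate suppression.
2. Identify the dots, since your three markers also label other assemblies. Co-stain for eIF3b, eIF4B and RPS6, checking each by line profile against arsenite granules.
3. In separate wells, add cycloheximide (100 μg/ml, 30 min) or pretreat with ISRIB (5 μM, 3 h). Both should largely eliminate the arsenite granules. Also measure phosphorylated over total eIF2α.

Madrasin puncta, for example, carry your markers but lack the other three, resist both drugs and form without extra phosphorylation. Call such dots "stress-like granules". Judge the tests together, because noncanonical granules can fail individual ones. This behavior is documented in few cell lines, so titrate doses and times in yours.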